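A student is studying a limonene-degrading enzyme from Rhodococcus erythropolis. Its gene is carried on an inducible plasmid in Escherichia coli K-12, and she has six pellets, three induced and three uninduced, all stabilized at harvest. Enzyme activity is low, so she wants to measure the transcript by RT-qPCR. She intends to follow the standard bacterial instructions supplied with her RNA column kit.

The right preparation follows from how a qPCR signal arises. The signal reflects the amount of cDNA, which depends on the RNA that left the cells and survived. Roughly, usable RNA = RNA present × fraction released × fraction recovered intact.

Release is governed by the envelope. In Rhodococcus and Gordonia, whose walls carry mycolic acids, a brief, dilute lysozyme treatment can leave that fraction very small. Steel beads tend to spoil the last factor, probably through shearing. Keeping both high in those cells calls for detergent-free lysozyme at 40 mg/mL for one hour at 37 °C, with purification on silica instead of TRIzol.

The origin of the gene appears in neither fraction. These pellets consist of E. coli, and expressing one catabolic enzyme does not give it a rhodococcal wall. The kit's ordinary lysis step was designed for such cells.

It follows that she should proceed as intended. She should then digest with DNase, check the ribosomal bands and include reactions without reverse transcriptase, since leftover plasmid would also amplify.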